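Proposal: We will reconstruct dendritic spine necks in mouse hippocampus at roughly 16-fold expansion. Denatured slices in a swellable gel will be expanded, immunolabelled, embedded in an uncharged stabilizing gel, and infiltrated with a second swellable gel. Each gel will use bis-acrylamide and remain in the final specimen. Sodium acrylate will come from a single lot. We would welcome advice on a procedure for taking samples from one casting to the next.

Review: The design assumes that each network is chemically finished when the next forms within it. A material can be solid, however, and still carry attached groups that are able to react. Restart the chemistry and new chains incorporate them, fastening the new material to the old.

In your specimens, these are vinyl groups on bis molecules that joined a chain at only one end. The resulting ties probably hinder the rearrangement needed for swelling. Expansion could be smaller or patchier, and a distorted spine neck might be recorded as real anatomy. Some uncleaved protocols expand well regardless, so I cannot predict the size of the effect.

Please specify a radical quench after both the first gel and the stabilizer, since each brings its own vinyl groups. Use 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C, with gentle agitation. Clear the initiator with two 30-minute water washes, the first at 37 °C and the second at room temperature. Immunolabel after the first quench, and confirm that fluorescence survives the second. Finally, include a pilot on adjacent slices with and without quenching, registering images from before and after expansion to compare scale, distortion and neck continuity.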